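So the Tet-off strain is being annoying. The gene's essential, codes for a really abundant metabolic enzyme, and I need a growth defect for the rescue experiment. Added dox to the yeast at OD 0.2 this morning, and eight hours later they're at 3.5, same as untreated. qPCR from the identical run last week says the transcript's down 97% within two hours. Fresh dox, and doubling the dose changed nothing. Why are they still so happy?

They're most likely living on the enzyme they already had. Dox stops new transcription, but a stable protein disappears mainly by dilution. Going from OD 0.2 to 3.5 is only about four doublings, which leaves roughly 6% of the starting level, and probably 10% or more with the shutoff delay and residual transcript. For an abundant enzyme, that can be plenty. Your qPCR says the dox is working.

Give them more generations. Dilute today's culture into fresh dox medium, to around OD 0.001 to 0.002 for overnight growth, and keep diluting to stay below 1. Run an untreated culture alongside and track doubling times for 24 to 48 hours. Tenfold serial spots on plates with and without dox are an easy parallel check. Once you know when growth slows, pre-deplete for that long before starting the rescue, keeping dox present throughout.

If they're still happy after 15 to 20 generations, check the protein by western or activity assay. If it's gone, the medium may be supplying the pathway's product, so try defined medium without it. If it levels off, the remaining 3% of transcript is probably enough, and I'd add an auxin-inducible degron, with TIR1, on top of the Tet repression.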